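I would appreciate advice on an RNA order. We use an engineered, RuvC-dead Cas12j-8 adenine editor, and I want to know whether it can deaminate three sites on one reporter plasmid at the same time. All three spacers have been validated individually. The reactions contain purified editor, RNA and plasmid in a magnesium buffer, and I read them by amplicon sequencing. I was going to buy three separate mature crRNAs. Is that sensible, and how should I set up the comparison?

Yes, buy the three mature crRNAs. Supplying guides already separated can be unnecessary when this editor is expressed in HEK293T cells, where a simple repeat-spacer transcript supports editing at three sites. Nobody knows how those guides become functional, so that behavior cannot be assumed outside cells. Your reaction has only purified components. Under those conditions Cas12j relies on RuvC to process an array, and yours is inactivated.

Load the editor with each crRNA in its own tube, using the same protein-to-RNA ratio. Combine equal amounts of the three complexes, then add the plasmid to start the reaction. Alongside it, run each complex alone at the concentration it has in the mixture, and include editor without RNA to measure background deamination.

Take several time points and stop all samples in the same way. For each target adenine, subtract the background and compare the mixed reaction with the matching single complex. To establish that all three changes occur on the same molecule, use reads that span all three sites.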